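Staining for two identity markers is meant to tell stem cell biologists how many usable pancreatic progenitors they have made. Yet well-stained batches can produce few insulin-making cells, possibly because their patterning is off. Passing an interim inspection does not establish that the remaining steps will work.

**Exercise**

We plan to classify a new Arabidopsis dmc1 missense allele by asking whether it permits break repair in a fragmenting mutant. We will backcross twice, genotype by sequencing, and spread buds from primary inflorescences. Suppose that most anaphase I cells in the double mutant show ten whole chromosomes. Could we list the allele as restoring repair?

**Solution**

No, because this is also an interim inspection, and it can pass cells destined to fail. Whole chromosomes stand where the markers did, and intact separated chromatids stand for the final yield. Sisters are still joined at anaphase I, and their cohesion probably conceals breaks, so the allele could be credited wrongly.

Intact meiosis I figures establish only a milder phenotype. Decide at anaphase II to early telophase II, scoring roughly 50 cells per genotype across several plants, including wild type and both singles. List the allele as restoring repair only if breaks form and fragmentation remains near the dmc1 level. Check that seed set also approaches that of dmc1.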